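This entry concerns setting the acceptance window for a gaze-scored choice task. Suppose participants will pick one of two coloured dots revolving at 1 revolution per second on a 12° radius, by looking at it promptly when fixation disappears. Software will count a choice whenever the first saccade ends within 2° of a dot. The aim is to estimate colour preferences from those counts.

Expect this window to reject many real choices. Even at trackable speeds, saccades land inside the orbit, here by roughly 4°. Reduce the speed before tuning the window. The shortfall appears to track linear speed, so pilot around 20°/s, or 0.26 rev/s on this ring. Compare gain (amplitude/radius) with intermixed stationary trials, keeping short saccades. This ceiling protects only amplitude, so measure direction separately; expect aim to trail the dot by about 80 ms. Set radial and angular tolerances from those pilot endpoints before counting preferences.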